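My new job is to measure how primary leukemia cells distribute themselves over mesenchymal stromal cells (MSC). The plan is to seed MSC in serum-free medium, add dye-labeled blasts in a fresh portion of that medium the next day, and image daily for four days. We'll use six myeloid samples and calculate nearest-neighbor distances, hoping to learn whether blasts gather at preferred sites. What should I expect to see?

I'd be mapping positions on a surface that is itself alive, just after giving it newcomers and unused medium. A living surface can retract under those circumstances, collecting whatever sits on it into heaps. The reason isn't known, but any spatial measurement would record the collapse as a pattern.

My surface is the MSC monolayer. I expect most runs to hold, but perhaps a quarter could develop holes within a day, some progressing to dense mixed clumps. Blasts would look clustered, while many would become impossible to segment. I could end up calling wreckage a niche. Intact MSC-only wells wouldn't reassure me, because those hold even when cocultures fail.

The step to change is adding leukemia cells in fresh medium, which can detach the stroma. MSC-conditioned medium appears to lower that risk, though by an uncertain amount. I'll start extra MSC dishes six days ahead, then rinse them and switch to serum-free medium at about 70% confluence, three days before thawing. On the day, I'll spin that medium, suspend the blasts in it, and gently add one volume to the two already in each well. I'll also compare distances between media on intact layers, and repeat any run with strong detachment.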